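A cartilage researcher naturally assumes that freshly isolated cells contain the proteins they had in the joint. But the cells stay alive through overnight digestion and accumulate stress proteins, so their profile partly describes the isolation itself.

Muscle stem cells likewise activate stress enzymes while being digested out of tissue, and consequently survive and engraft less well, even if never cultured. In each case, repeating the preparation faithfully just repeats the change that it causes.

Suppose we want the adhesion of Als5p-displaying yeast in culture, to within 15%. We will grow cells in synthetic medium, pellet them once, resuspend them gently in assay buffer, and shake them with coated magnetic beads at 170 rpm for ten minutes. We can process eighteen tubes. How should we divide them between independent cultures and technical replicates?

Every replicate would be handled alive just before measurement, and averaging cannot remove a response they all share.

| Cells | Provocation | Distortion |
|---|---|---|
| Cartilage | Digestion | Stress proteins high |
| Muscle stem | Digestion | Survival low |
| Yeast | Spinning and resuspension | Binding high, probably through adhesin clustering |

We could obtain a precise but inflated baseline. Even unvortexed, Als5p yeast can bind about 70% more after one spin and gentle resuspension, far beyond our tolerance.

Grow two cultures in medium buffered at pH 5.5 with 50 mM MES. From each, assay three tubes directly, three after spinning and resuspending in that medium, and three after also vortexing for one minute. The last group measures inducibility, and the second tests whether an exchange could be acceptable. Estimate the baseline and its precision from the unspun tubes alone.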